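How can a correct measurement miss a large change?

In one inherited dementia, the brain loses the mature form of the enzyme glucocerebrosidase while an unfinished form builds up. An antibody that recognizes both reports little difference from healthy tissue. Seeing the deficit takes an antibody selective for the mature form.

In movement research, people correct their aim from one attempt to the next. A correction rate fitted to a whole session mixes early learning with settled performance, and the large early errors drag it down. The settled phase has to be fitted separately.

In each case, one number covers unlike parts and misrepresents the part of interest.

**Exercise**

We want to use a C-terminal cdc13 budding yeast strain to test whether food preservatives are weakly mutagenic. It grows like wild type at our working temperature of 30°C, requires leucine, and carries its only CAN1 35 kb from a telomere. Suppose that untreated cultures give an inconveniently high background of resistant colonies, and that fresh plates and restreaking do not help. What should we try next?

**Solution**

Growth, like total staining or the whole-session fit, merges unlike parts: well-capped cells and a subset whose chromosome ends have lost one strand. That subset hardly slows the culture, yet it can dominate the mutant count as early errors dominate the fit. Unlike early trials, it cannot be trimmed away, because it arises afresh in every culture. Restreaking will leave weak mutagens obscured.

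Despite normal growth, hypermutable single-stranded DNA can reach more than 70 kb inward. Expect roughly sevenfold more mutation near 35 kb, fourfold at 50 kb and no excess by about 90 kb, depending on allele and arm.

Move CAN1 well beyond 90 kb. Compare both positions with wild type, using at least twelve untreated cultures per strain, maintaining stocks and selecting at 23°C. If resection is responsible, background at the inner site should match wild type.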